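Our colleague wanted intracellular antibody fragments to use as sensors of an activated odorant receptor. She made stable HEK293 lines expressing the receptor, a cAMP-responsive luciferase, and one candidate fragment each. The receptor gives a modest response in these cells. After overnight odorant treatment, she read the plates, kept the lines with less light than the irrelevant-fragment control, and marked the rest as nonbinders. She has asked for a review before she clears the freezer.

Keep the lines that gave more light than the control, and retest them as a separate candidate group. Occupying the G protein site does not guarantee a lower signal. A stabilizer present during receptor synthesis may also help the receptor reach the surface, and unsaturated output scales roughly as the gain in surface receptor times the fraction of signaling each receptor retains. Either term can win.

Run odorant titrations beside the irrelevant fragment, including a known binder if one exists. Subtract background and calculate ratios to control separately at zero and maximal odorant. Accept an enhancer when fresh transfections reproduce a higher maximum, starting at about twofold, with an unchanged baseline. Retain reproducible inhibitors too.

Next, measure surface receptor through an extracellular tag. If chaperoning explains the gain, surface levels should rise with signaling, while the irrelevant fragment does nothing. Confirm both groups with an unrelated receptor and an agonist-affinity shift.

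This behavior rests on limited, correlative evidence in yeast, so its direction and size must be measured in HEK293 cells. It may vanish with efficient trafficking or acute delivery.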